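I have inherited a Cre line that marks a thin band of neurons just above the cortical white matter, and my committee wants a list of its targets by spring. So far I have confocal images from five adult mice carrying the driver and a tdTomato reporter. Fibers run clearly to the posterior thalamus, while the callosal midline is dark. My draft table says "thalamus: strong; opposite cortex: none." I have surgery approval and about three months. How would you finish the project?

Keep the thalamic entry, change the other to "not detected with the reporter; projection not excluded," and spend your time on viral tracing from one hemisphere.

The dark midline cannot settle the question. Axons traveling together pool their fluorescence, whereas fine fibers traveling alone may stay below detection. A reporter can therefore display one pathway beautifully and miss another entirely. Looking in the cortex will not help with your present material, because local red branches look just like any arriving from the other side. More mice from the cross would repeat both problems.

In the first month, inject reporter-carrying adults on one side with a strong Cre-dependent AAV in a second color. A reasonable starting recipe is 200 nL of AAV2-CAG-Flex-ArchT-GFP, a membrane-bound label, followed by three to four weeks of expression. Assign animals to several source areas, including motor and sensory cortex. Make sure each area gets some large injections, since small ones can miss a real projection.

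In the second month, cut serial sections and inspect the injection sites. Accept a brain only if its GFP cell bodies also contain tdTomato and lie within your band in the injected hemisphere. Then search the opposite cortex, working outward from the point that mirrors the injection, and search the callosum too. Examine the cortex even when the tract looks empty, because terminal branches can be visible when the crossing is not.

In the third month, tabulate the findings against area and injection size. Contralateral green branches establish a projection, though not the fraction of cells contributing. If you find none, report exactly what you sampled, and consider single-axon reconstruction with biotinylated dextran amine before writing "none."

Little is known about how many lines are affected, so let your own two-color comparison decide the entry.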